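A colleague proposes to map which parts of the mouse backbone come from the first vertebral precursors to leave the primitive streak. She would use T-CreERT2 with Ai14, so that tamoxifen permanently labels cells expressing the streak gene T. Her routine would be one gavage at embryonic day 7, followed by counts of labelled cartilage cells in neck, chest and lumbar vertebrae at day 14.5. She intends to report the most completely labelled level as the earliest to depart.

The weak step is equating coverage with earliness. In the hearts of T-CreERT2; Ai14 mice, tamoxifen at day 6 plus 8 hours marks about a third of ventricular muscle, which derives from the first cells to leave, and most of the later-derived atrial and outflow muscle. Whether vertebrae share that bias is unsettled. If they do, her map could put a later level first.

She should begin by giving her intended dose to two or three litters and vehicle to one. At day 14.5, she should measure the labelled fraction in early-derived neck vertebrae and later-derived lumbar vertebrae. Any label with vehicle means leakiness, which needs fixing before anything else. If label is confined to early-derived tissue, she can keep her protocol.

If later tissue is marked too, the first thing to try is dosing separate mothers at successively later times and ranking levels by which loses label first. Cells that have already turned T off should escape the later doses.

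My recommendation is to approve the pilot litters now and choose the main design from their counts.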